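A bacterial geneticist would naturally assume that when a gene is duplicated, the fluorescent marker next door comes too. From my reading, it needn't. Selection rewards only the useful gene, so copies that omit the marker thrive and get scored as unamplified.

I found something similar in BioID, where an enzyme deposits biotin on nearby proteins. A protein can be right beside it and barely be marked, perhaps having few accessible lysines. Each method quietly requires something besides what it claims to measure.

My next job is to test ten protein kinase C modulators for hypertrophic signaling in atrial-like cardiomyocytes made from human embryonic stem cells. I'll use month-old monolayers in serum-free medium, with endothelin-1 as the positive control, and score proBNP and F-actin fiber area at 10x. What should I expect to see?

My scores also rely on a companion event, so I'll lose any response that comes without it. Fibers needn't accompany signaling any more than the marker accompanies the gene, and a responding cell, like a true neighbor, may label faintly. I suspect I'll see fewer hits than there are actives.

The analogies can't supply the details. In human iPSC-derived cardiomyocytes, even endothelin-1 can leave cell area unchanged and lower fiber area by a fifth while brightening the stain, and two- to fivefold transcript increases can escape both morphology and proBNP. My cells may differ. To find out, I'll measure NPPA and NPPB by qPCR at 24 hours for all ten compounds, adding 10 nM bryostatin-1 as a candidate moderate control. Nothing gets marked inactive unless both controls respond and both genes' upper confidence limits sit below my vehicle-based threshold.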